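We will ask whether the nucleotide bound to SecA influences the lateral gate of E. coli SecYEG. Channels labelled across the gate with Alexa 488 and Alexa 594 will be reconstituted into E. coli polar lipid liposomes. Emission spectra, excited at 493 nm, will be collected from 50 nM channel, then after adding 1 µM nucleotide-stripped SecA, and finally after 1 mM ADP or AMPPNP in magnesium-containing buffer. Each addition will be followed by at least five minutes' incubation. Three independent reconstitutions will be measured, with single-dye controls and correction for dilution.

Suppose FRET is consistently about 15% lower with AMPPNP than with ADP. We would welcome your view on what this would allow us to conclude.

Let's imagine that we announce a gate movement and turn out to be wrong, despite clean controls. The single-dye samples would have exposed nucleotide-dependent quenching, and we have corrected for dilution. What could they have missed?

One candidate is occupancy. If SecA bound more channels in AMPPNP than in ADP, the average FRET could change even though every bound channel had the same shape. But we have 1 µM SecA against 50 nM channel, and its affinity for SecYEG in acidic lipid membranes is roughly in the nanomolar to tens of nanomolar range. Even a dissociation constant moving from 10 to 100 nM would only take occupancy from about 99% to 91%. To get our 15% difference that way, we would need an implausibly large effect of binding itself, or much weaker binding in one nucleotide. Repeating at 2 µM SecA would be an easy confirmation.

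We could also be seeing transfer between neighbouring channels, which separate single-dye samples cannot reveal. That would require a substantial intermolecular signal that also changes with nucleotide. Dyes a few nanometres apart across one gate should dominate at ordinary dilute reconstitution ratios, so this is a less likely explanation. Mixing donor-only and acceptor-only channels in the same liposomes would measure it.

Finally, some channels face inward and never meet SecA, while others carry two identical dyes. Those populations are the same for both nucleotides within a reconstitution, so they dilute the response without creating it.

We can therefore reasonably conclude that the nucleotide bound to SecA influences the lateral gate, with the ATP analogue favouring greater dye separation, and hence a more open gate, than ADP. The 15% is an ensemble average, so it does not give us a distance or distinguish wider opening from more frequent opening. Single-molecule measurements would address that distinction.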